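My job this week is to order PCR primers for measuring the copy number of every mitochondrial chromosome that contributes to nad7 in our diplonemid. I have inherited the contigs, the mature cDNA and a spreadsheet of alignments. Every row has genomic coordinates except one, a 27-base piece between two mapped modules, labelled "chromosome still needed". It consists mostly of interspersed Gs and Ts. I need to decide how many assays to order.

That richness in G and T at a junction catches my eye, because clustered A-to-I and C-to-U editing produces it and also stops alignments early. I could be budgeting for a chromosome that does not exist. I will extend both neighbours about 40 bases into their genomic flanks, in transcript orientation and without gaps, allowing only genomic A opposite cDNA G and genomic C opposite cDNA T as mismatches. If they cover the piece and DNA reads exclude variants, their assays suffice. Otherwise it stays unassigned while I search more widely with the same tolerance.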